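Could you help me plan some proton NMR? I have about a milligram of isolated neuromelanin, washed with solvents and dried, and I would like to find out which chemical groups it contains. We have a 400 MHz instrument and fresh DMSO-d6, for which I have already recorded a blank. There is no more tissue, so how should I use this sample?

Keep the pellet and extract it two or three more times before assigning anything. Only about 5% dissolves, so loosely associated compounds, which your blank cannot reveal, can masquerade as pigment.

For each round, stir very slowly in 0.7 mL of fresh DMSO-d6 for 48 hours, without sonication, and centrifuge. Record every supernatant identically, using water suppression and about 8,000 scans. Expect any 7.2 ppm aromatic peak to wash out.

Then measure diffusion by DOSY. Assign the peaks that persist, but distrust any diffusing faster than the dolichol signal at 5.1 ppm.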